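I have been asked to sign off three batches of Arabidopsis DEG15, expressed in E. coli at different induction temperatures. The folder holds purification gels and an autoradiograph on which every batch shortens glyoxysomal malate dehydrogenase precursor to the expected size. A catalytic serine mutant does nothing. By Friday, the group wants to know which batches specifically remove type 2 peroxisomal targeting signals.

What would a bad batch look like on this film? It could look exactly like these. That precursor has such a vulnerable junction that even an unrelated protease can trim it correctly, and DEG15 itself can act as a general protease. The serine mutant tells me whose activity this is, but leaves its specificity open.

So my verdict has to rest on thiolase and glyoxysomal citrate synthase precursors. I will sign only for batches that turn both into discrete mature-sized products absent from the negative controls. Cutting malate dehydrogenase alone is a fail.

I need to translate all three with radiolabel and spin out aggregates for 20 minutes at 50,000 × g. I also need fresh enzyme from each induction, checked on a gel. It can deteriorate after a night in the fridge, and size exclusion will not stop that recurring.

Each tube gets 10 µL substrate and 10 µL enzyme. One set has 2 mM calcium with calmodulin, and the other has 2.5 mM EDTA/EGTA. I will sample after three hours and overnight at 30°C, with buffer, the mutant and mature markers alongside. A drop with chelators would be encouraging. To see general protease activity, I will also follow 0.13% β-casein at 30°C at 0, 4 and 24 hours.

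I cannot assume these conditions support native processing. If I can obtain dimer from plants, it will show whether my substrates are cleavable and how much conversion to demand.

I should warn the group today that all three batches could fail, even with calcium and calmodulin. My fallback is to complement deg15 knockout plants, keeping the enzyme's targeting signal, and blot for both forms of thiolase and malate dehydrogenase, which does require DEG15 in plants. For any construct that fails there, I will check that its protein accumulates.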